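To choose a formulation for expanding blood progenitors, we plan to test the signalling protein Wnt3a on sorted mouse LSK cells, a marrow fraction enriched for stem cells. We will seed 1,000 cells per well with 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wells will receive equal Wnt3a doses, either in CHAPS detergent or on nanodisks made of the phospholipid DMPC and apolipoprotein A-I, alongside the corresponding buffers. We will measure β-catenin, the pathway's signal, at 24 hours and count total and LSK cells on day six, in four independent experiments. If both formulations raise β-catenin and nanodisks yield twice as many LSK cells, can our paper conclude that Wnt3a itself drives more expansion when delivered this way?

The comparison changes two things together, the presentation of Wnt3a and the material carrying it. Can I assume that the nanodisk does nothing by itself? Apolipoprotein A-I with phospholipid is essentially reconstituted HDL, which accepts cholesterol from membranes, and blood progenitors are sensitive to membrane cholesterol because it influences growth factor receptor signalling. Buffer controls contain neither ingredient, so they cannot reveal this activity in either direction.

Would a slight effect matter, with serum already supplying lipoproteins? Serum might blunt it, but fresh DMPC disks start without cholesterol and are replenished at each feed. Growth also compounds. A twofold difference over six days needs only about 12% extra net growth daily, since 1.12 to the sixth power is roughly two. With stem cell factor as the only added cytokine, a modest survival benefit could supply that.

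Could CHAPS instead be depressing the comparison arm? Residual detergent can harm cells, but its matching buffer should expose substantial toxicity as poor recovery from the 1,000 cells seeded. That concern is reasonably covered.

Does the β-catenin result settle the attribution? It would support Wnt3a being active in both preparations at 24 hours. The disks might indeed keep it active longer, which would be a real delivery advantage. Yet I would see the same early signal if Wnt3a worked equally in both and the carrier produced the extra cells. Four independent experiments would reproduce either explanation equally well.

I am confident that this design cannot support the proposed conclusion, although I cannot say how large any carrier effect would be. I would add empty nanodisks, matched for lipid, apolipoprotein and feeding schedule, to every experiment. The paper can credit Wnt3a if the gain of loaded over empty disks exceeds the gain of Wnt3a in CHAPS over its buffer. Without that arm, it can claim only that the nanodisk formulation yields more LSK cells.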